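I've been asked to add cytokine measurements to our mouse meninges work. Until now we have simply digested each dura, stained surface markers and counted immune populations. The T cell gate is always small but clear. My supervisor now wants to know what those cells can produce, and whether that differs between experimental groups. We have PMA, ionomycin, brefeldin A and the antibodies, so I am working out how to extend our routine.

Where does the stimulation belong? Tacking it on after our digest would be easiest, but dural cells handled that way are reported to have markedly poorer viability. My small gate would shrink further, and the survivors might misrepresent the original population. It belongs at the very start, while the membrane is still whole.

That means peeling into cold PBS, then four hours in the incubator in RPMI with 10% serum, HEPES, brefeldin A, 20 ng/mL PMA and 1 µg/mL ionomycin. Digestion comes next, with 2.5 mg/mL collagenase D and 125 µg/mL DNase I for half an hour at 37°C. After straining and washing, I can do the viability and surface stains, fix, permeabilize and add cytokine antibodies.

I am relying on a qualitative observation from one lab, so a few matched duras should go through each order first. I'll look at viability and signal over an unstimulated, brefeldin-treated whole dura. I also want absolute live CD4+ counts, as the dye misses cells that have fallen apart. Our surface-only panels can stay as they are.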